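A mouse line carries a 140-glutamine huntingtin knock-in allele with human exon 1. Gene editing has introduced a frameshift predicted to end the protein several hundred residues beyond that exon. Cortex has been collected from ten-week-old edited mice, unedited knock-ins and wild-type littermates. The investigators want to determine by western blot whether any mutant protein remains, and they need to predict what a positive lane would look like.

The procedure follows from tracing the protein from gene to image.

**Start with what the cell makes.** Incomplete splicing and proteolysis can each yield exon 1-sized huntingtin from a much longer reading frame. The predicted long product may never appear, so the blot must capture the small one. It also follows that only sequencing can establish the truncation site.

**Consider its physical state.** The fragment aggregates with age, making two to four months suitable for soluble protein. Sonicate the cortex in RIPA with protease inhibitors and load whole lysate to keep both pools.

**Work out its position.** The glutamines contribute 140 × 0.128 kDa, or about 18 kDa, and the remainder of exon 1 adds roughly 7 kDa. This protein migrates abnormally slowly, however. Use a 4-12% Tris-glycine gradient and expect about 50 kDa. On Tris-acetate, it can appear near 100 kDa. Since calculation cannot fix the position, run a repeat-matched exon 1 transgenic lysate alongside, allowing for its much stronger signal.

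**Keep it through transfer.** PVDF can lose this species even when longer forms remain visible, so use nitrocellulose. Include the stacking region to recover aggregates.

**Make it visible.** Counting glutamines suggests 1C2, yet that antibody can miss the fragment at endogenous levels. Hidden epitopes are a possible but unproven explanation. The decisive choice is mEM48, which detects soluble and aggregated forms. Confirm that its epitope just beyond the proline-rich region is intact, then titrate from 1:50 using positive and wild-type lysates.

**Exclude other sources.** Mouse IgG heavy chain also occupies 50 kDa, so the candidate band must be absent from wild type. Compared with unedited knock-ins, edited mice should keep it while losing full-length mutant protein and its fragment ladder.

The antibody and membrane steps rest on limited experience that differs among laboratories. Verify them on duplicate knock-in lanes, changing one at a time.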